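A mouse's knees light up on a PET scan, days after an injection of cells labelled with radioactive zirconium. Have the cells moved in? Much of that signal can be metal that escaped from dying cells and deposited in bone. The general point is that a label can remain measurable long after its carrier has perished.

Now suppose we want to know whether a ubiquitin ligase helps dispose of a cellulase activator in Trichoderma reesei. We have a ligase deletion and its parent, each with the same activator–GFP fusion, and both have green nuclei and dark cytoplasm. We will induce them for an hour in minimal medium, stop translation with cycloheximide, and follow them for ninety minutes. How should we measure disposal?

We are again studying a carrier's destruction with a label that may survive it, so the carrier will tend to look too long-lived. Match the activator to the injected cell, and protease-resistant GFP to the zirconium. Under the microscope, the parent might destroy its activator and still look as bright as the mutant. We would dismiss a ligase that matters.

In the mouse, a metal-binding drug helps flush out released label. We have no such drug for GFP, so we must tell free from attached label by size.

Remember that in this fungus a degraded activator can leave its GFP behind, apparently in the nucleus, with no cytoplasmic glow to warn you. Start with about 50 µM cycloheximide, and freeze biomass whenever you image. Extract cold with protease inhibitors, load about 20 µg per lane, and run an anti-GFP Western that includes free GFP at 27 kDa. Then compare the decay of the full-length band, normalized for loading. If the ligase promotes disposal, that band should last longer in the mutant.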